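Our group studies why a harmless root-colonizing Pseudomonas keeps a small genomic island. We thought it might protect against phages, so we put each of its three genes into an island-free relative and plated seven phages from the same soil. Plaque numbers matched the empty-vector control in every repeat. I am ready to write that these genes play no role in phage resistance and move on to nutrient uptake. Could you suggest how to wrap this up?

Hold that conclusion until you have measured how much each phage multiplies in broth with each gene. An infection producing a fraction of its usual progeny can still found a plaque, so useful protection can escape every repeat of your assay.

Confirm that the constructs grow like the control, then prepare exponential cultures at equal density and induction. Add one phage per hundred to thousand cells, with an identical dose in cell-free broth as the input. Try three hours with shaking, adjusting until the control gains at least a hundredfold and has not leveled off. Filter out the cells and titer everything on the island-free relative.

Divide final by input titer to get R. Log protection is log10(control R / construct R), reported with uncertainty from at least three biological replicates. A reproducibly lower R supports defense in broth despite normal plaques.

How often plates miss defense is unknown, as the evidence comes from one enteric gene family. If broth is negative too, report both assays and write "no defense detected."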